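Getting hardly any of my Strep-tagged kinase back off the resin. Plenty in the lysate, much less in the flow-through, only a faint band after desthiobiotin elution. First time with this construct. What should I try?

Your kinase is probably still on the resin, either precipitated or binding too tightly. Boil a little of the used resin in SDS buffer and run it beside equivalent fractions of input, washes and eluate.

If it's there, check the resin type. Strep-Tactin XT needs 50 mM biotin, as desthiobiotin elutes it poorly. For ordinary Strep-Tactin, try fresh 10 mM desthiobiotin at pH 8, with three 15-minute incubations. Check the pH after dissolving either.

If biotin won't release it either, suspect aggregation. Load less, work cold and include 300 mM NaCl, 10% glycerol and 1 mM TCEP. Cooler expression or an MBP fusion is the fallback.

If it's in the washes, shorten them or use Twin-Strep. If it's nowhere, add protease inhibitors and look for fragments.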